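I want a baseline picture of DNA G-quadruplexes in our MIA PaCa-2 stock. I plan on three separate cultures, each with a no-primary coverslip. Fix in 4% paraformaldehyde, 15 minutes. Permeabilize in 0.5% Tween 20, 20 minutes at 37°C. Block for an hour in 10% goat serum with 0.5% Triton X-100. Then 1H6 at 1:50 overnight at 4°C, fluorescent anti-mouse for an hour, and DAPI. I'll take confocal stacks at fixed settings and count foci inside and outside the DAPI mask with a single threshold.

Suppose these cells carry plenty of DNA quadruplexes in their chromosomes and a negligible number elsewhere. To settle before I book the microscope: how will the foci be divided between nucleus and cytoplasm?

My first question is whether the antibody can reach the chromosomes. Tween 20 is a fairly mild permeabilizer, and on its own it might favour cytoplasmic staining. But the block includes an hour in 0.5% Triton X-100, which is ample to open nuclei after this fixation, so I don't expect an access problem.

Next I wonder about RNA, since there is no RNase step and a no-primary coverslip cannot reveal unwanted binding by 1H6 itself. To overturn the distribution, cytoplasmic material would have to produce bright puncta in numbers rivalling those in the nucleus. Because 1H6 favours DNA over RNA quadruplexes and characteristically stains nuclei, I think a weak haze or a few spots is much likelier.

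I also consider that 1H6 can recognise some thymidine-rich single-stranded DNA. That limits my confidence that each focus is a quadruplex, but such DNA would also be chromosomal, so it would hardly alter the split.

I expect the large majority of foci to fall inside the DAPI mask, with sparse cytoplasmic signal, although crowded nuclear foci may merge and be undercounted. I would book the microscope and run the protocol as written.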